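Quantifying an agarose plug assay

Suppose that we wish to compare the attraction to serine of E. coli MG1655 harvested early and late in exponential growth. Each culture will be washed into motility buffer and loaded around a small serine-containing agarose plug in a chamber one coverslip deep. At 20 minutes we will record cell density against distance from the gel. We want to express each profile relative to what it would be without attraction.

Density beside the plug depends on whether cells swim, even when nothing attracts them. Non-swimming ∆fliC cells, which might be expected to cover the field uniformly, are absent from that zone at 20 minutes. The vacancy should not be interpreted as repulsion, and normalising to it would make both cultures appear more strongly attracted than they are.

The reference must therefore swim. For each growth stage, prepare wild type at a buffer-only plug and an otherwise matched ∆tsr mutant, which cannot sense serine, at a serine plug. Divide the test profile by each control profile, distance by distance.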